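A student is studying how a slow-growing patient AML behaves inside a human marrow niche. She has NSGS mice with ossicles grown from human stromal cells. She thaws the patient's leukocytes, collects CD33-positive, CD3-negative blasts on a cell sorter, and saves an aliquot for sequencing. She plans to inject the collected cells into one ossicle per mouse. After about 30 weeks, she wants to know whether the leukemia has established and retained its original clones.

**Question 1. When does injection into an ossicle invite trouble, and does that apply here?**

Trouble can arise when unsorted, poorly engrafting AML is given only a brief incubation with the anti-CD3 antibody OKT3. T cells that would be controlled after intravenous delivery can survive locally and cause graft-versus-host disease before the leukemia grows. In that case, the intravenous route is preferable and colonizes ossicles about as well without irradiation. This student sorts CD3-negative blasts, which physically excludes the T cells. She can inject the ossicles as planned.

**Question 2. What steps should she follow?**

1. She lets the ossicles develop for 4–8 weeks so that the niche is established.
2. She sorts the blasts and checks their purity as usual.
3. She injects the same number into each chosen ossicle and records its position.
4. She checks weight and clinical signs regularly.
5. About monthly, she stains blood for human CD45, CD3, CD33, CD34 and CD14.
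6. She harvests at about 30 weeks, or sooner at a humane endpoint, and processes each ossicle separately from mouse marrow.

**Question 3. How should she interpret the results?**

She counts at least 1% human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment. Negative blood does not establish failure, because weak grafts live mainly in ossicles. She confirms the patient's mutations in blasts sorted from the grafts, then compares variant allele frequencies between her saved aliquot and replicate mice to judge clonal preservation. Some samples will not engraft by any route.

Knowledge of how route affects T-cell control comes from few samples, and other laboratories have had mixed results. She should therefore confirm in her own mice that human CD3-positive cells remain below 1%, and increase welfare checks if they reach that level.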